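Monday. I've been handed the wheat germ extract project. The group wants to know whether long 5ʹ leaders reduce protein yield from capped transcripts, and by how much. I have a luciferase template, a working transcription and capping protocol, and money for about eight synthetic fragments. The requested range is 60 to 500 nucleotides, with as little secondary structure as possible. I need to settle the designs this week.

Most people would ask a folding program for one open 500-mer and chop it from the front, and that was my first thought too. But what will the program do to avoid pairs? It will skew the composition, possibly toward the short cytosine-rich motifs reported to repress initiation in yeast. Copies scale roughly as length times the product of base frequencies, so my longest leader could hold about eight times as many as my shortest. I could be measuring motif dose. Chopping would also give every RNA a different landing site for the initiation complex.

So two decisions come first. I'll freeze the first 45 nucleotides and the start codon context, and grow the leader between them. I'll also prohibit repressive motifs and upstream start codons throughout, frozen parts and seams included. I have no motif list for wheat, so I'll allow no cytosine next to another. That rule is untested, but it does cover both yeast suspects.

Within those limits, I'll run rounds of mutation and selection on the longest leader, scoring against pairing and for variety in short subsequences, until it is almost fully open. The partition function has to include luciferase and the 3ʹ UTR. Each shortened leader gets refolded, and gets a row in a table of motifs, composition and adenine-rich tracts, which might lift output enough to hide a cost.

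Six fragments go to lengths. The seventh is a fresh design at one of those lengths, about as similar to its partner as shuffled copies are. Agreement won't rule out a bias in my rules. The eighth carries a 20-base-pair stem far from the cap, which should cut output sharply if initiation needs scanning.

I'll verify the 5ʹ ends and express light per mRNA. In growing yeast I'd expect to lose about half over this range, but that rests on one reporter and extract may differ. A steep fall, plateau or rebound means searching the added segment and rewriting it at the same length before I say anything about scanning.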